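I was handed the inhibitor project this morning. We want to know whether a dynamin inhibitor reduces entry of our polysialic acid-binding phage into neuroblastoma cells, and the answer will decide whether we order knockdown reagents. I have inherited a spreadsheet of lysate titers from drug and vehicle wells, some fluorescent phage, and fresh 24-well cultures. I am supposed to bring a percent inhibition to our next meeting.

Ordinarily I would acid-wash, lyse and compare titers, but acid can leave this kind of phage attached while damaging the cells. That leftover would contribute plaques in both groups and could make a good inhibitor look weak. Proteases won't rescue me, because much of the phage may survive them. I need new measurements in which soluble receptor draws the phage off.

After uptake, I'll rinse twice with medium. Then comes the essential part, which is three rounds of fresh medium with 1 mg/mL polysialic acid, five minutes apiece, at 37 °C and 5% CO₂. Entry can continue during that quarter hour, so I'll keep drug or vehicle present and avoid very short exposures.

Next I'll do five PBS washes and fix my imaging wells in 4% paraformaldehyde. The rest get brief trypsinization, four minutes at 400 × g, and two more PBS washes. Half the samples go into 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, for an hour at room temperature, with ten seconds of vortexing at each end. Their partners get the same handling without lysis. I'll titer everything.

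For each condition, uptake is lysed minus unlysed titer. My percent inhibition is then 100 × (1 − drug uptake ÷ vehicle uptake).

What would make me believe it? Unlysed titers must be small beside lysed ones, or I'll need more competitor or rounds. The approach has little backing beyond a single phage and cell line, so I want to see surface fluorescence vanish while vesicles remain, and cells loaded at 4 °C drop to background. I must also test that our stock survives an hour in the detergent. Finally, I'll label the result as infectious internal phage, since anything the cells have inactivated goes uncounted.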